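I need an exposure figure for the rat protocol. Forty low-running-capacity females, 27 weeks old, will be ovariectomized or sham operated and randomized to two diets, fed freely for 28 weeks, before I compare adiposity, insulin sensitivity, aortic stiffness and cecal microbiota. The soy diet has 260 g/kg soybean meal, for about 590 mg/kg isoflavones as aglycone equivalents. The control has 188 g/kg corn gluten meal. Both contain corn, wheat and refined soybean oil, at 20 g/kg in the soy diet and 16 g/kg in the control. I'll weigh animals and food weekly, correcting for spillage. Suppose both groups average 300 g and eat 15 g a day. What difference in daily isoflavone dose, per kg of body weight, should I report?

Let's put the soy group on the board first. We have 0.015 kg of food a day at 590 mg/kg, giving 8.85 mg of isoflavones. Dividing by 0.300 kg of rat gives 29.5 mg/kg a day. The concentration is already in aglycone equivalents, so we need no correction for the sugar portion of the glycosides.

Now we subtract the control, and we should ask whether it really is zero. It contains soybean oil, but isoflavones stay with the meal during extraction, and refining leaves only traces in the oil. Corn, wheat and corn gluten meal contain very little isoflavone. To reduce our difference by even 5%, the control would need about 30 mg/kg of diet. If all of that came from 16 g of oil, the oil would need roughly 1,800 mg/kg, approaching the level in soybean meal itself. That isn't credible. The extra 4 g/kg of oil in the soy diet is equally negligible. Cereals do supply lignans, which may not cancel exactly between recipes, but these are not isoflavones and don't enter this figure.

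Next we ask whether intake and weight cancel. Ovariectomy can raise both, and the diets could affect them differently, but we have been given equal averages and spillage is corrected. Because the control contributes almost nothing, only the soy group's intake per unit weight matters anyway. The weekly records will let us calculate the achieved dose separately for sham and ovariectomized rats.

So we report a difference of about 29.5 mg, or roughly 30 mg, of isoflavones per kg of body weight per day, as aglycone equivalents. That is an ingested dose of about 8.9 mg per rat daily on the soy diet, against essentially zero on the control.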